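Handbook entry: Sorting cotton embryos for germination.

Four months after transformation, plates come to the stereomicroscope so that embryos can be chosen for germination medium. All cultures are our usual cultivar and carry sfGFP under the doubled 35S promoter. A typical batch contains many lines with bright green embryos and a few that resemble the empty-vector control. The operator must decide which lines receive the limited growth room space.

Sorting by brightness misleads when a reporter fades with differentiation. G3GFP does this in cotton, giving strong callus but pale embryos under a promoter that remains capable of strong expression. Our cultures all carry sfGFP, which stays bright at this stage, so sort by fluorescence as usual. No comparison of variants is needed.

1. View empty-vector embryos first, because they show how much green signal the tissue produces by itself.
2. Keep exposure, gain and magnification constant, and compare embryos of similar stage, so that scores mean the same thing on every plate.
3. Transfer healthy embryos that are clearly above background. Doubled 35S works well in four-month somatic embryos, so a clear signal is a reasonable requirement.
4. Set aside lines at background. They are probably escapes or poor expressers, and neither merits the space. Record them as nonfluorescent, since imaging does not establish genotype.
5. Keep several independent lines, because insertion sites affect expression, and confirm the resulting plantlets by routine PCR.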